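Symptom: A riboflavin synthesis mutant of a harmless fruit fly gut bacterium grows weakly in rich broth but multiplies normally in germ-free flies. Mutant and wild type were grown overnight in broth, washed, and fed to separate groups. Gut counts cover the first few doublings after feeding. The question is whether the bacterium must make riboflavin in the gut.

Possible cause: Flavins acquired in broth remain inside washed cells. A pool too small for good growth in broth may still exceed demand in the gut, allowing about log2(pool/minimum needed) doublings. Early growth therefore establishes neither dispensability nor host supply.

Remedy: Repeat with a depleted inoculum. After confirming riboflavin dependence in defined medium, choose by titration a concentration that reduces yield without killing cells. Prepare both strains in that medium at low and ample riboflavin. Feed each to flies with and without a separately titrated supplement. Record establishment on its own, take doublings as log2(final count/established count), and add later samples.

Interpretation: A rescuable defect seen only in the depleted mutant suggests that stored flavins concealed a need for synthesis. Without rescue, consider starvation injury, poor delivery, or a role for an intermediate, which early and late pathway mutants can test. If depleted cells match wild type for many generations, the step is dispensable there.

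Limit: Evidence for this masking comes from a different bacterium and cofactor, so rely on these controls.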